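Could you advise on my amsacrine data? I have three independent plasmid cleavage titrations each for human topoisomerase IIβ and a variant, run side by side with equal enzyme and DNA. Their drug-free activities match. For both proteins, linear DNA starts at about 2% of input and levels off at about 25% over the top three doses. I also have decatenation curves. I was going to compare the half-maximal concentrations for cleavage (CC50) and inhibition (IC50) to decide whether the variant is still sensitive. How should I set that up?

Your linear band appears when amsacrine holds the enzyme on DNA cut in both strands and denaturation exposes the break. The band grows with dose until trapping saturates. The height of the curve shows how much breakage the drug can induce, and the midpoint shows how much drug that takes.

Comparing midpoints goes wrong when a variant's curve is much lower than the wild type's, because it can then have an ordinary CC50 and IC50 while making few breaks. Your proteins rise from the same baseline to the same plateau, measured against input DNA, so each gains about 23 percentage points. That problem is absent, and your planned comparison is the right one.

1. Fit each cleavage replicate to cleavage = baseline + A × c^h/(CC50^h + c^h), where c is amsacrine concentration, A is the net rise and h is the Hill slope. Your curves have a clear rise and a defined top, which is what a useful CC50 estimate needs.
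2. Fit each decatenation replicate, expressed as a percentage of its drug-free control, to activity = 100/[1 + (c/IC50)^h], with its own slope.
3. For each side-by-side run, calculate log[CC50(variant)/CC50(wild type)]. Average the three values and form a 95% interval as the mean ± 4.30 times the standard error. Convert back to a fold change, and do the same for IC50.
4. Call the variant sensitive if the ratios are near one and the intervals are narrow enough to exclude a shift that would matter to you. A markedly higher CC50 supports biochemical resistance through reduced potency. If the intervals are wide, add replicates before deciding.
5. Report both ratios and show the cleavage curves in their present units, with a sentence noting the matching plateaus.

Describe the conclusion as a property of the purified enzyme. If you later test it in cells, use otherwise identical lines and remember that topoisomerase IIα also responds to amsacrine.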